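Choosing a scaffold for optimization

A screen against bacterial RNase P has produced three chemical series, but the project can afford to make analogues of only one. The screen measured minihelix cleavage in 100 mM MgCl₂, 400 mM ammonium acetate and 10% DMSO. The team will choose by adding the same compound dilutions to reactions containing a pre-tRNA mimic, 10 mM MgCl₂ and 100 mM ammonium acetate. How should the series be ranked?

Titrate DMSO in the new assay before ranking anything. RNase P can tolerate 30% with a minihelix in high magnesium and salt, yet only about 2% under these more native conditions. Expect 10% to slow cleavage, perhaps too severely for meaningful ranking. Because the limit varies between systems, measure initial rates from 0 to 10% DMSO and accept only levels that preserve the solvent-free rate. If dosing requires more, concentrate the stocks or dissolve fresh solid in PEG 200, checking solubility and enzyme tolerance. Then compare all three series in that solvent.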